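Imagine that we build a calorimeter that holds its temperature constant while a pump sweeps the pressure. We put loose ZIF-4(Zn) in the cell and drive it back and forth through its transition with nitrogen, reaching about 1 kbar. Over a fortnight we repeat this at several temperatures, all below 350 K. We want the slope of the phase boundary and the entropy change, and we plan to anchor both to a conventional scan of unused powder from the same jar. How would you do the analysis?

Begin by asking whether the cell still holds what is in the jar. After this treatment, it doesn't. Back at ambient pressure, the transition is about 50 K higher, and the entropy change per gram is around ten times smaller. Those changes get under way within hours. With prolonged running, much of the powder also becomes a dense polymorph that you would normally have to heat beyond 620 K to make. Anchor your results to the jar, and you distort both answers.

So the essential step is to measure on both sides of the experiment. Take a wide ambient-pressure scan and a room-temperature diffraction pattern beforehand, and take them again when everything is finished. Look for a moved peak, a smaller area or new reflections. Any one of them tells you to keep two sets of books. Also remeasure the ambient transition after progressively longer exposures, and match your pressure data to the post-exposure measurement.

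Next, plot each sweep's temperature against its transition pressure and fit dT/dp. Leave out both ambient points, because even the recovered powder's point lies beneath the pressurized trend. Check the slope and heat against a few temperature scans at fixed pressure.

Now work out how much powder is taking part. From diffraction, obtain the mass fraction d of dense polymorph and the mass fraction u of framework that fails to transform on cooling. The active fraction is f = 1 − d − u. Report ΔS per total mass and also ΔS/f. If you can't determine u after exposure, use the fresh powder's value. Provided the two inactive fractions don't overlap, ΔS/f is then a lower bound.

Finally, do this for every batch, since exposed batches differ by tens of kelvin. Recheck before reuse, too, as the heat declines further over a year or more of storage and repeated runs. For our fortnight of sweeps, we will take the powder out of the cell and make that our ambient comparison.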